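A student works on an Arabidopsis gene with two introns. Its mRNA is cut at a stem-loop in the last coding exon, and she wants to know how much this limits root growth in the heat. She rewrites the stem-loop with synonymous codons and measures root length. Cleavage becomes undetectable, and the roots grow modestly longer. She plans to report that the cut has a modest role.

Question 1. Why might she be underestimating it?

The new codons could create a splice acceptor, replacing cleavage with splicing-driven decay.

Question 2. What should she check first?

She should scan the edit for acceptors, sequence RT-PCR products spanning it, and compare a small in-frame deletion that preserves protein function.

Question 3. What would implicate splicing?

The deletion rescues more, and disabling the upstream donor closes the gap while doing little alone. She should then use the allele without new junctions. The evidence comes from one yeast gene, so plants need direct testing.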